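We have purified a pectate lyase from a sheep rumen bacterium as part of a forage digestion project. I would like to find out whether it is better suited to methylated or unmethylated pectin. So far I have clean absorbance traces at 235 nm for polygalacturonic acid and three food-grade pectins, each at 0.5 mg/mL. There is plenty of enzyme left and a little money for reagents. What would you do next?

Most people would rank the four slopes and pick the winner. However, food-grade pectins vary in chain length, and a fragmented one can come first regardless of its esters. For some lyases, length is the better predictor, though others seem indifferent to it.

Spend your money on size-exclusion runs against pullulan and a few additional pectins. Verify each one's methylation from the molar ratio of saponified methanol to galacturonic acid. Four substrates cannot support a regression, so find three with comparably high number-average mass, at approximately 0, 55 and 80% methylation. Add a shorter product matching one of those levels to see whether size matters for your enzyme.

Spend your enzyme on dilution series from 0.01 to 2 mg/mL, holding pH and calcium constant. Fit v = Vmax·S/(Km + S), where S is pectin concentration. Km often responds to methylation much more than Vmax does, so an advantage in dilute solution may fade or invert near saturation. Base your answer on Km and Vmax/Km for the matched set, quoting only the latter if rates never level off.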